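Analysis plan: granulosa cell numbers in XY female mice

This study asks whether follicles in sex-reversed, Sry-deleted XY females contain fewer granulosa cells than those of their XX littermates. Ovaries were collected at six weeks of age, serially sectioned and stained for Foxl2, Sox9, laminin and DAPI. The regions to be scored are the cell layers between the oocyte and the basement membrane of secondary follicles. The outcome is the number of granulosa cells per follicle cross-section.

The usual first choice is to count Foxl2-positive, Sox9-negative nuclei, and we will use it. That rule can overcount in fetal XY gonads undergoing sex reversal, as in Znrf3 mutants, where expanded supporting-like cells express Foxl2 with little Pax8 and appear to spread beyond the rete. Our cells, however, lie inside growing postnatal follicles. Their position around an oocyte and within a basement membrane identifies them independently, so Pax8 staining and sequencing are unnecessary.

An observer blind to genotype will sample secondary follicles systematically through each ovary. Each follicle will be scored once, in the section through the centre of the oocyte nucleus. The observer will trace the laminin boundary, apply thresholds set from negative controls, and count the enclosed Foxl2-positive, Sox9-negative nuclei. Any Sox9-positive nuclei will be recorded separately.

We will compare genotypes with a mixed model for counts, including oocyte diameter as a covariate and mouse as a random effect, and report the XY to XX ratio with its confidence interval.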